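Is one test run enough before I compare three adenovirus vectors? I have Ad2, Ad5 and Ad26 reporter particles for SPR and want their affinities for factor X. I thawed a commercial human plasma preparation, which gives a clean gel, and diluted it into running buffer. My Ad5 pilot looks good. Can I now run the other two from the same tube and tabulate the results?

Your factor X came from plasma and was used untreated, so it may contain active factor Xa below a gel's detection limit. Xa disturbs SPR on only some adenovirus types, so a good Ad5 pilot cannot clear that tube for the others. Incubate the stock with the irreversible inhibitor GGACK at 125 µM for 30 minutes on ice, dialyze into calcium-containing buffer, and remeasure its concentration. Use it for all three vectors on new surfaces. This advice comes from bench experience alone, but you can test it against mock-treated protein on separate fresh surfaces.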